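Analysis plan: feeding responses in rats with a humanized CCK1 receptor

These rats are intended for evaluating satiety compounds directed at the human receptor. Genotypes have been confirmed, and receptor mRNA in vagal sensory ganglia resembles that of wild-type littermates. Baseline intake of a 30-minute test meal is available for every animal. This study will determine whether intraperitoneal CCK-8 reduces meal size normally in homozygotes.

Dose selection. A wild-type pilot with threefold steps will identify the smallest dose of sulfated CCK-8, a form rats produce, that reliably reduces intake. Both genotypes will receive vehicle, that dose and five times that dose in counterbalanced order. A customary strong dose alone is unsuitable because a less sensitive receptor can still deliver the maximal effect. Under response = maximum × dose/(dose + ED50), a k-fold potency loss is clearest at √k times the wild-type half-maximal dose, ED50, and nearly vanishes far above it. This design draws on limited experience with MC4R, whose doses do not transfer to this receptor.

Primary analysis. Intake will be divided by each rat's baseline. A mixed model with rat as a random effect will test the genotype-by-dose interaction. Significance in just one genotype will not count as a difference.

Decision rules. Impairment restricted to the lower dose will indicate reduced sensitivity. Failure at both will prompt a potent synthetic agonist and trafficking checks. Doses will be raised if littermates do not respond to the lower one, and reduced if all responses are maximal.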